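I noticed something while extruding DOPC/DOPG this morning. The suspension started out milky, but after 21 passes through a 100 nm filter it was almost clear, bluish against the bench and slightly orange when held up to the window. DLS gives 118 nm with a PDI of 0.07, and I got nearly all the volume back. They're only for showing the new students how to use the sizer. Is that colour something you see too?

Yes, that colour is normal for well-extruded vesicles. Particles much smaller than the wavelength of light scatter blue more strongly than red. Against the bench you see the scattered blue light, while against the window you see the transmitted light, which has lost some blue and looks orange. It's essentially the physics of blue skies and sunsets, usually called opalescence or the Tyndall effect.

The starting suspension was milky because large multilamellar vesicles scatter all colours strongly, so the clearing reflects their getting smaller. A diameter of 118 nm is typical for a 100 nm filter, and a PDI of 0.07 indicates a narrow distribution. They're ready to use.

For the demonstration, I'd do the following:

1. Show the students the tube in both lights, beside some unextruded suspension if you have any left, and ask them to predict which holds the smaller particles.

2. Dilute an aliquot to roughly 0.1 mg/mL in the buffer you extruded in, filtered at 0.2 µm. Using the same buffer avoids osmotic size changes.

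3. Check the cuvette for bubbles, select the right dispersant, equilibrate for two minutes at 25 °C and take three readings, which should agree within a few nanometres.

4. Look at the correlation curve first, where they should see one smooth decay and a flat baseline. Then compare the intensity and number distributions. The number peak will sit at a smaller diameter because larger vesicles dominate the scattering.

5. Spike the cuvette with a little unextruded material, so they can see how a few large particles raise the PDI and distort the result.

Keep the stock dark in the fridge, without freezing it, and it should serve for a couple of weeks. A quick reading before the session will confirm that it's still near 118 nm.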